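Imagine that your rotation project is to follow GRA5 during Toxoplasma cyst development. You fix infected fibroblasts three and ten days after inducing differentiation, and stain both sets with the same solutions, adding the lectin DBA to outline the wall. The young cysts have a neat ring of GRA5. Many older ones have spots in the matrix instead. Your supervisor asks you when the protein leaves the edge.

Stain fresh coverslips using a single 10-minute exposure to 0.01% saponin after fixation, and leave detergent out of every later solution, washes included. Only then can you ask whether GRA5 leaves at all.

Why wasn't identical handling enough? Routine buffers usually contain saponin throughout, and the cyst's response to it changes with age. Young cysts mostly keep their ring, but by day ten you could lose it from roughly half. That looks just like trafficking. If the ring is present after the brief exposure, suspect that your buffers removed it.

Gentleness costs you access, however. On days one to three, a pulsed wall won't stain with DBA. So at each age, run companions in continuous 0.01% saponin, which reveals the wall on days two and three, and in 0.2% Triton X-100, which reveals it on day one but extracts GRA5. Pick cysts by transmitted light, confirm with a bradyzoite marker, and compare the fraction with rings.

And those spots? They may be displaced protein or newly reachable protein. A dark interior after the pulse cannot settle that.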